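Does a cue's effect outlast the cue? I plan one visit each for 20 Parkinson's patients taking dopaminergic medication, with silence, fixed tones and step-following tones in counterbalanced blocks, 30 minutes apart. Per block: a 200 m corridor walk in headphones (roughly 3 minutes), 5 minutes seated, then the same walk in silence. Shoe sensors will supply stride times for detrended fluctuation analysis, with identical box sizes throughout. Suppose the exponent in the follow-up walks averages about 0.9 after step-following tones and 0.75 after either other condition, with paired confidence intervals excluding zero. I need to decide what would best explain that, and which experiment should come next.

The signal begins as step timing, which reflects medication as well as any trace of the cue. Drug effect can fade over a visit approaching two hours, but counterbalancing spreads that across conditions. To explain the result, it would have to favour step-following blocks wherever they fell, which is unlikely.

During cueing, some timing structure could belong to the loop between walker and tone generator. That part is left behind when the tones stop. Whatever crosses the seated interval must be carried by the patient, perhaps as altered timing control, attention or a remembered tempo. Footfalls then become timestamps, where sensor jitter and missed contacts can lower the exponent, but all follow-up walks share the same sensors and silence.

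Finally, roughly 160 strides are integrated and detrended. Mean stride time and overall variability drop out of the slope, whereas gradual drift survives, so a fading remembered tempo could masquerade as persistence. At typical stride variability, adding 0.15 would take a drift of very roughly 10%, depending on the largest box, and specifically after step-following tones. That would be conspicuous, and is unlikely after a cue that tracks the patient's own pace. The short series adds imprecision, which the paired intervals already reflect.

The best explanation is therefore a real aftereffect on stride timing lasting at least five minutes, which fixed rhythm does not produce. It does not yet establish a neural mechanism or clinical benefit. The next experiment should compare live step-following tones with a replay of each patient's previously recorded step-following tones and with silence, testing silent walking after about 5, 30 and 60 minutes on separate visits at matched times after dosing. An advantage for live tones would implicate the interaction itself, while equal carryover after replay would implicate the tones' temporal pattern.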